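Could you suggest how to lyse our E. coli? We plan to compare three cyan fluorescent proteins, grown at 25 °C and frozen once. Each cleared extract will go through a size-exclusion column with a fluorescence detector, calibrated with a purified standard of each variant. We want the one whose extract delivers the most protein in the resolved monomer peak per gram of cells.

Unequal brightness is the obvious concern, but your separate standards cover it.

You are comparing what survives a spin, and such totals mislead when unwanted material gives the same signal as the target. Fluorescent aggregates can stay bright, and sonication can disperse them into the supernatant, probably as tiny particles. Someone reading that supernatant in bulk should use mild detergent instead, and check both methods on split cultures, since labs' findings are mixed.

That error needs a readout that pools particles with dissolved molecules, and yours doesn't. Dispersed aggregates will elute early or be trapped, and won't count towards the monomer peak.

So sonicate as usual. Suspend equal wet masses in equal volumes of column buffer, pulse on ice, spin and filter. Inject equal volumes, and convert each monomer peak area using its own standard.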